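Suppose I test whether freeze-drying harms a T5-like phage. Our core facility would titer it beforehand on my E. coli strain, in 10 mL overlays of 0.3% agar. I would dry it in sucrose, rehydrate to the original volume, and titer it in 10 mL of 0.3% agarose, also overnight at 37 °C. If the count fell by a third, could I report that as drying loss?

Best answer: Your before and after readings use different gelling materials. When a signal has to expand through its support, the support can change how much is detected, probably because a stronger one restrains movement.

Agarose sets more strongly than agar, and it appears only on your "after" side. For this sort of phage it can remove about a third of the count unaided, so you might report damage where there was none.

Matching percentages doesn't make the two interchangeable: expect agarose plaques to be about half as wide as well as fewer. Titer both dried and untreated samples side by side in 0.3% ordinary agar. First check against 0.2% and 0.5% agar, with duplicates in three trials, that softening further brings no gain, since firm overlays can read severalfold low. Then keep that one recipe for every sample.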